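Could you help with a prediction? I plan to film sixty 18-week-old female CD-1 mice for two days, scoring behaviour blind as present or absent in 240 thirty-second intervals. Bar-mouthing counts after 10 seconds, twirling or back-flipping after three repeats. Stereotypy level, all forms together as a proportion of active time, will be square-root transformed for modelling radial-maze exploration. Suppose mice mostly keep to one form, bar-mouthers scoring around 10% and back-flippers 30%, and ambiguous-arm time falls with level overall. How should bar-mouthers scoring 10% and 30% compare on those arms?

Consider what makes a mouse score high on your scale. The score counts intervals containing any qualifying stereotypy, so it rises when a mouse does more of one behaviour, but it also differs with which behaviour she performs. Since your mice mostly keep to one form, with bar-mouthers near 10% and back-flippers near 30%, level is largely standing in for form.

Imagine that amount had no effect at all, but back-flippers spent less time in ambiguous arms than bar-mouthers, perhaps because they differ in anxiety or movement patterns. You would have two clusters, and a line through them would slope downward just as you describe, even though the relationship within each was flat. It could even be positive among bar-mouthers. With a threefold separation in typical score, this could account for the whole trend, and the square-root transformation would not remove it.

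The scoring rules also make the percentages unequal in meaning. Three flips can take just a few seconds, whereas mouthing must last ten, and either earns a whole interval. Brief mouthing bouts go uncounted, so a 30% bar-mouther need not resemble a 30% back-flipper in either time spent or underlying state. She would also be unusual for her group, so her predicted maze behaviour would be borrowed mostly from mice doing something else.

You therefore can't predict from the overall slope that the 30% bar-mouther will spend less time in the ambiguous arms than the 10% one. They may well be similar, but the direction has to be measured within bar-mouthers. Keep the forms separate when scoring, and model form, level within form and their interaction. Only a negative slope among bar-mouthers, with enough of them approaching 30%, would support the expected difference. If few score that high, this cohort cannot settle the comparison.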